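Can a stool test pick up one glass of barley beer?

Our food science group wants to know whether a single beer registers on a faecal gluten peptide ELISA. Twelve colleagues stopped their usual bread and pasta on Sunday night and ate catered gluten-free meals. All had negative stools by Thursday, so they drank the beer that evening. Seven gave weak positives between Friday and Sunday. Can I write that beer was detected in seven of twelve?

Best answer: Those positives could be Sunday's bread. After grams of gluten, peptides can disappear from stool for several days and return a week or more after the meal. They come back at levels typical of a small fresh exposure, so neither Thursday's negatives nor the weak signals point to beer.

Count from the last normal meal. Your samples fall on days five to seven, inside a provisional excretion window of at least eight days. Record all seven people as "indeterminate, possible carryover". Detection is 7/12 if you count them and 0/12 if you don't. Say that the timing fits beer but the design cannot isolate it.

For the repeat, keep everyone gluten-free for longer than a week and require negative stools as well. A fortnight is cautious, though untested, because evidence on late excretion is sparse and comes from capsules. Collect every stool, homogenise it and assay two aliquots. Have some colleagues meet the same entry rules and sampling schedule while drinking water. Their positives will estimate how much the old diet still contributes.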